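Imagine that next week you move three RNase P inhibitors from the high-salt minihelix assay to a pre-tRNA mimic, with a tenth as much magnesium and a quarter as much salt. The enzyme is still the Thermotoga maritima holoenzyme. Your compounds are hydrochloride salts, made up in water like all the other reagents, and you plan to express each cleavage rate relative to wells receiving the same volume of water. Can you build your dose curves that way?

Yes, you can. This change of assay causes trouble when compounds bring DMSO with them. The high-salt minihelix reaction copes with 30%, but experience puts the mimic reaction's limit at around 2%, and DMSO-only controls mask the damage. Now look at our stocks. They are in water, so no DMSO enters the reaction, and your control is already free of organic solvent. There is nothing for PEG 200 to replace. Match the added volumes, divide each initial rate by the water control's rate, and fit your curves.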